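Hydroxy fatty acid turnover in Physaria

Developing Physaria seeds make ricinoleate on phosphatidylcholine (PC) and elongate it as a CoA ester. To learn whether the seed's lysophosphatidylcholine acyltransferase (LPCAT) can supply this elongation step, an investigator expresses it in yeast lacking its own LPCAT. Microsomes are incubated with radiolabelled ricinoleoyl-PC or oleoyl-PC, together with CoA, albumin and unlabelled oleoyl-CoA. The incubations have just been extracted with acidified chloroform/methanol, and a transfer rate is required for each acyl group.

The rate must include product that the yeast has destroyed. Its thioesterases hydrolyse ricinoleoyl-CoA about five times faster than oleoyl-CoA without albumin, and albumin protects essentially only the oleoyl ester. Unlabelled oleoyl-CoA does not prevent the loss. Nearly all transferred ricinoleate therefore ends up as free acid in the chloroform, and an aqueous count could wrongly dismiss the enzyme.

Separate the chloroform phase by thin-layer chromatography and count the free fatty acid. Keep the aqueous phase together with the denatured albumin, which holds most of the acyl-CoA. Wash these three times with chloroform, then saponify, acidify, extract, separate and count. Treat empty-vector microsomes identically, summing both pools to obtain the control. For each acyl group:

Transfer = (acyl-CoA dpm + free acid dpm − control dpm) / specific radioactivity.

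Divide by time and protein to obtain a rate.

Because phospholipases also liberate fatty acids, include a reaction containing the CoA scavenger dithionitrobenzoic acid (DTNB) in excess over free thiols. Both products should fall to traces if release proceeds through CoA.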